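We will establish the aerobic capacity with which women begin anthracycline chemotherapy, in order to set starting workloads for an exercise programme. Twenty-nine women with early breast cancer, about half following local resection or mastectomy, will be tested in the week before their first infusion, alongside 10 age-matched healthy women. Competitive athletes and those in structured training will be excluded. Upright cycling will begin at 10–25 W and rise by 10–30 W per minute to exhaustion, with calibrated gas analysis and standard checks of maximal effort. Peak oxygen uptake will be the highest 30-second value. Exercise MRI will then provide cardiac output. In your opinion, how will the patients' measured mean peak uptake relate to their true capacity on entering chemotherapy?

The measured mean should closely reflect these patients' true cycling aerobic capacity on entering chemotherapy, and it is a sound basis for planning the programme.

The measurement is direct and well timed. An incremental test to exhaustion with calibrated gas analysis is the standard method, and the adjustable starting load and ramp allow both less fit and fitter women to reach their limit in roughly 8–12 minutes. The effort checks identify tests stopped prematurely, while a 30-second average smooths breath-to-breath noise without appreciably flattening the peak. Exercise MRI comes afterwards, so it cannot tire participants beforehand.

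The feature most worth weighing is that about half the women will have had surgery. Recovery and reduced activity may leave them less fit than they were before diagnosis. However, the aim is to measure capacity at the start of chemotherapy, and any such loss is part of that capacity. Surgery would bias the measurement only if discomfort stopped women well short of their physiological limit. Seated cycling asks little of the chest and arms, and the effort checks would flag such tests, so a material underestimate is unlikely.

Cycling generally gives a peak roughly 10% below treadmill testing, so the values should be reported as cycle measurements. Excluding trained women is reasonable for a programme aimed at those not already training, and the size of the healthy group has no effect on the accuracy of the patients' mean.

Assuming a between-patient standard deviation of roughly 5–6 mL/kg/min, 29 women will give a 95% confidence interval of about ±2 mL/kg/min. The mean will describe the group well, and each woman's own peak power, heart rate and ventilatory threshold can set her starting workload.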